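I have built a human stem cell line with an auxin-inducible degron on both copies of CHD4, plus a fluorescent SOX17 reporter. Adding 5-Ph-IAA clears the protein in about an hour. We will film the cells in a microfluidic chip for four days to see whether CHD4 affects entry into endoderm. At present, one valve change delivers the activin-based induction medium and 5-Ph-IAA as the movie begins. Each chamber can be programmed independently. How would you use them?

Give 5-Ph-IAA its own valve schedule, and start your main chambers on it 24 hours before activin, continuing to the last frame. Clearance within an hour does not mean that the chromatin CHD4 maintained has changed within an hour. Remaining protein could also act as signaling starts. With a single valve change, a normal-looking movie would therefore not exclude an early role.

1. Pair the main chambers with vehicle chambers that receive identical medium exchanges.
2. Fix spare chambers just before induction to check CHD4 loss, survival, OCT4 and NANOG. If the cells have already drifted, try a shorter lead.
3. Find the latest effective start by introducing ligand at 0, 24, 48 and 72 hours and leaving it on.
4. Find the earliest effective stop by pretreating, then flushing ligand out at those same times. Measure CHD4 recovery, since resynthesis takes longer than flushing.
5. Compare SOX17-positive fractions, and adopt the briefest exposure that matches uninterrupted depletion.

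The one-day lead is drawn from BRG1 in one neural protocol, so treat it as a starting value that these chambers will test.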